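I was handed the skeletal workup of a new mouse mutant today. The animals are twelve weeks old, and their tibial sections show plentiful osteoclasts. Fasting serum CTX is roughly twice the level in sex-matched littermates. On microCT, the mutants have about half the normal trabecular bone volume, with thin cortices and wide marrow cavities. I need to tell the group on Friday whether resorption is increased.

Can I take this CTX at face value? The case that would worry me is a dense skeleton packed with osteoclasts. There, CTX can run high even though the cells hardly resorb, probably because the accumulated bone supports so many of them. I would then need to test cultured osteoclasts directly, starting from spleen if the marrow had filled in.

These mice, however, have too little bone and wide cavities. There is no buildup of unresorbed bone to inflate the marker. The scan, the histology, and the serum all agree, so the ordinary reading holds and I do not need cultures to answer the question.

I will compare CTX between genotypes with each mouse as one observation, then report the ratio and confidence interval beside bone volume and osteoclast surface. I will also run serum P1NP, as usual, to see whether formation has changed. On Friday I will describe the phenotype as low bone mass with increased overall resorption. Whether each cell also works harder is a separate question.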